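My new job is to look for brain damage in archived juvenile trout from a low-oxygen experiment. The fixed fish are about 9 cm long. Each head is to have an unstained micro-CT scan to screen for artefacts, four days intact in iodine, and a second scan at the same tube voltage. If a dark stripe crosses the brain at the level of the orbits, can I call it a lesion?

The quality check comes before a treatment that changes how the specimen absorbs X-rays, so it can't vouch for the final image. If treatment makes a few structures extremely dense, they preferentially remove the beam's weaker photons, leaving false shadows between them and streaks around them.

In a fish, iodine does this to the lenses. A stripe running from orbit to orbit is just where I'd expect their beam-hardening shadow, even after a spotless baseline. I might report injury in healthy tissue, or overlook real injury beneath the band. So I couldn't call it a lesion on that scan.

I'll add a step between the baseline and the stain, and take out both lenses. That means a small incision where cornea meets sclera, cutting the ligament and muscle that hold each lens, and easing it out of the moist eye. I'll leave the eye cups seated, as pulling on the optic nerves could create damage of my own. There's no need to open the braincase if I change the stain daily.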